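When two mechanisms can deliver one result, dear colleague, losing either may seem to cost nothing.

Lamins assemble into a mesh at the edge of the nucleus. A mutant that assembles badly can still sit there, held by its lipid anchor, so the microscope shows an apparently healthy protein.

Likewise, mouse nerves need two ion channels to release a peptide at moderate lidocaine doses. Triple the dose, and nerves lacking both release it by another pathway, concealing the defect. That brings me to your proposal.

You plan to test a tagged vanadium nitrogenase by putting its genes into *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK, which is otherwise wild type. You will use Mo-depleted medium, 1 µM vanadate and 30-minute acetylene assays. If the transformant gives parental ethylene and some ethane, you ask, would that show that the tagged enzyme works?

A rescue judged by output alone is informative only if the recipient cannot already produce that output. Your recipient keeps NifDK, its equivalent of the anchor or the nerves' spare pathway, so you could credit a dead construct with full activity.

Even without your construct, this strain can equal its parent's ethylene production, with the same ethane fraction of about 0.6%. It accumulates NifDK, plausibly charged with vanadium cofactor, so ethane would not vouch for your protein. Please use a recipient that also lacks nifDK, growing it with ammonium before washing and derepressing. Compare tagged, untagged and empty-vector versions, and require the last to read near cell-free blanks before you claim rescue.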